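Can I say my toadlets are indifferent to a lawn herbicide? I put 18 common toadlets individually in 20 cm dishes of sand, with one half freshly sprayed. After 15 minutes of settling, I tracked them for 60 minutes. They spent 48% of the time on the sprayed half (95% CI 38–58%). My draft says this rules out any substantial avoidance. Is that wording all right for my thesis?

No, because that interval applies only to the hour you watched. Some toadlets barely move at first, even after settling time, and avoidance may emerge through where they eventually rest. A product can score about half in the first hour and a quarter or less over the day. Adding animals or frames would only sharpen the first-hour estimate.

For now, write: "No avoidance was detected in 60 minutes, but the test was too short to establish whether the herbicide is avoided."

Then rerun it for about 24 hours, with infrared lighting at night. You can score by hand every 15 minutes, since duration matters far more than frequency. Ignore a 2.5 cm strip along the middle, calculate 100 × sprayed / (sprayed + clean) for each toadlet, and test those values against 50% with a Wilcoxon signed-rank test.

The shortest adequate duration is unknown, and the evidence for a full day is narrow. Check that your animals visited both halves, plot hourly and cumulative occupancy, and go longer if the cumulative curve has not flattened.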